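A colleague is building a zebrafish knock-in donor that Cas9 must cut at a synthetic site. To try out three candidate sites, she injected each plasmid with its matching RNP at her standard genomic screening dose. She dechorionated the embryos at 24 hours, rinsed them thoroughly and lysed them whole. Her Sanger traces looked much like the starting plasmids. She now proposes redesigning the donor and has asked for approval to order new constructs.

Isolate nuclei from a fresh set of injections before ordering anything. Her PCR sampled plasmid from the entire embryo, including a cytoplasmic pool that probably goes unedited. That pool could conceal efficient editing of the nuclear donor, which is the only donor able to integrate. Rinsing leaves it in place, so these traces do not show that the sites failed.

She should also raise the RNP twofold, to roughly 3 fmol, delivered into the yolk after 10 pg of plasmid into the cell. A day later, she should crush 20 washed embryos in chilled isolation buffer and pellet the homogenate at 10,000 × g. Two passes through a cushion of 1 M sucrose in PBS at 5,000 × g then clean the nuclei. All spins last 8 minutes at 4°C. DNA from that pellet goes into backbone-primed PCR and TIDE.

How much the cytoplasm dilutes the signal has not been established. She should run a cloned endogenous target with a trusted guide alongside. Redesign is justified if that control plasmid is edited and her candidates still are not.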